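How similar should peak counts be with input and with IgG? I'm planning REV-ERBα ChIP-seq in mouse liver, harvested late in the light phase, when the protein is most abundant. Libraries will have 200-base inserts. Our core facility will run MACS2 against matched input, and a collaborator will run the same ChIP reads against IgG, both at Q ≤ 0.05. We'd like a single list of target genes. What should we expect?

Best answer: The standard worry with a clock protein is catching it at its trough, which your harvest time avoids. The thing to think about is that one measurement will be held up to two different yardsticks. Enrichment is always relative to an estimate of background, so the reference that runs lowest at a given place is the most generous there, whether or not it's accurate.

MACS2 takes local rates from whichever control it receives, so your lists may differ greatly. Input can give around ten times as many calls as IgG or no control, many barely above their surroundings. The cause is probably sparse or uneven coverage that falls short of the ChIP background. Little evidence exists on how general this is, and your controls could rank differently. The danger is concluding that IgG hides real targets when the input is contributing noise.

Matching an input to the sample doesn't make it a safe default, and you need a third run, with no control, to see what each one does. Use `--nomodel --extsize 200 -q 0.05` with the same genome size and blacklist for all three. Distrust a control that multiplies the no-control count, and repeat at `-q 0.01`, where a steep drop would indicate many borderline calls. Next, separate the shared peaks from those unique to each run. Compare each group's summits with flanking ChIP coverage, and its motif frequency with matched random regions. Use the input list only if its extra peaks survive this. If they are flat and motif-poor, use the no-control list without the sites that pile up in the control, and check that known targets such as Bmal1 remain.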